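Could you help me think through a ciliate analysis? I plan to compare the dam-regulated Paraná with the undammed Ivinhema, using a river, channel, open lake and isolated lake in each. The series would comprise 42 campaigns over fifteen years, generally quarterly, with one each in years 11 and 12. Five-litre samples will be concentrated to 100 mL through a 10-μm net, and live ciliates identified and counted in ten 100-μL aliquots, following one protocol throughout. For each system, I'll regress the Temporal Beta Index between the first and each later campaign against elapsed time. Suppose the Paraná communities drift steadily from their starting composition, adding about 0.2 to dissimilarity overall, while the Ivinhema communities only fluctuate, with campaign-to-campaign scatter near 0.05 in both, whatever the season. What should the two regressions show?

The Temporal Beta Index was developed for repeated surveys of communities such as trees and fish. It relies on comparable sampling and on enough shared composition for dissimilarity to have room to rise. Ciliates could strain both conditions, since they turn over within days, small cells pass a 10-μm net, and the 1 mL counted represents only 50 mL of river water. A constant protocol keeps the losses broadly comparable, but rapid turnover and missed rare taxa will raise dissimilarity even between neighbouring campaigns. That would hide drift if values were already near the ceiling of 1. Here, however, the stipulated rise of 0.2 is in dissimilarity itself, with little scatter and no seasonal effect, so there is room for the signal.

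The thin coverage in years 11 and 12 could matter if those campaigns were unrepresentative, or if the trajectory bent sharply there. Neither applies under steady drift with season-independent scatter. Regression on actual elapsed time accommodates uneven spacing, and losing about six points costs only a little precision. Even if both remaining campaigns were 0.1 too high, the fitted fifteen-year change would move by only roughly 0.01 to 0.02.

Every comparison also shares the first campaign. An unusual starting sample would mainly shift the whole series up or down, and would not by itself generate a steady rise.

The Paraná regression should therefore show a clear positive slope of about 0.013 per year, while the Ivinhema regression should be approximately flat, both with intercepts above zero. With 41 comparisons spread over fifteen years, each slope has a rough standard error of 0.002, putting the Paraná trend about seven standard errors from zero. Moderate serial correlation would widen that uncertainty without erasing the contrast. The result would show directional change in the Paraná, although one river of each kind cannot establish that dams caused it.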